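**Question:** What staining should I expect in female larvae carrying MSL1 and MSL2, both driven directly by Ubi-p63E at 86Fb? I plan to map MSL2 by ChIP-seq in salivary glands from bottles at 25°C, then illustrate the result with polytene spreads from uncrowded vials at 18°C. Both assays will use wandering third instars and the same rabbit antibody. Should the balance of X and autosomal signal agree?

**Best answer:** Between the map and the picture, you are changing how the animals grow as well as how you detect the protein. A growth condition chosen to suit a technique can alter the concentration of the thing being detected. Since concentration helps decide which weak sites are filled, two sound methods can then disagree.

Here the condition is the cooler incubator. Should it raise MSL2 levels, the spreads could show brighter X staining and perhaps additional autosomal bands. It would be easy to blame ChIP for missing those sites, when they might be unoccupied in the larvae you used for it.

The direction can't be worked out from first principles, and experience with GAL4/UAS, which weakens in the cold, would mislead you. Females expressing this pair from Ubi-p63E at 86Fb have more of both proteins at 18°C than at 25°C. Neither the reason nor the size of the increase is established, so expect more protein in the larvae used for spreads, with a possible change in pattern.

To measure the gap, blot glands from both sets of females for MSL1 and MSL2, alongside wild-type male glands and a twofold dilution series. Normalize to a loading control and repeat with fresh rearings. Then make some spreads from the 25°C bottles, and use those to judge agreement with your ChIP map.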